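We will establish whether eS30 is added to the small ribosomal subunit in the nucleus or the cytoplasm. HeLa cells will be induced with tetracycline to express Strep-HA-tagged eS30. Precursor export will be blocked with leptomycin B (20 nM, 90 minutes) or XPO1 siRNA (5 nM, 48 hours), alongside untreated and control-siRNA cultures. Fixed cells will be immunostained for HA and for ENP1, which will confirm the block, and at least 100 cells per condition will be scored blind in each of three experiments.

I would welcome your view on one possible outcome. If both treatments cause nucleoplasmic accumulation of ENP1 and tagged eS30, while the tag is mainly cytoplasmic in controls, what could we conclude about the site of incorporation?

Your interpretation depends on whether the nuclear HA signal represents eS30 on precursors or free protein. XPO1 has many cargoes, and both treatments hit the same receptor, so their agreement alone doesn't distinguish these. For direct trapping to explain the result, though, free eS30 would need to shuttle through the nucleus and depend on XPO1 to leave. There is no particular reason to expect that of this small, basic protein. Unassembled ribosomal proteins are generally degraded quickly, and those that persist tend to collect in nucleoli. A shift into the nucleoplasm alongside ENP1 is much more naturally explained by stalled pre-40S particles.

A related possibility is that eS30 normally joins in the cytoplasm and drifts into the nucleus when the block deprives it of acceptor particles. That would again require a substantial, stable pool of free protein with the same distribution as the precursors, so I consider it unlikely. The mainly cytoplasmic signal in controls also argues against a large excess of unassembled tagged protein.

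I also considered general disruption after 48 hours of XPO1 depletion. That could matter if siRNA were your only evidence, but the same response after just 90 minutes of leptomycin B makes a slow secondary effect improbable. Mature subunits stay in the cytoplasm, so you should expect that signal to persist while newly made protein builds up in the nucleus.

You could reasonably conclude that eS30 is incorporated into pre-40S particles in the nucleus, before XPO1-dependent export. The cytoplasmic staining in controls then reflects where finished subunits spend most of their lives. The result wouldn't distinguish nucleolar from nucleoplasmic loading, or exclude some additional loading in the cytoplasm. Recovering ENP1 and pre-rRNA in a Strep pull-down from blocked cells would confirm the association directly, but the imaging already supports nuclear incorporation.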